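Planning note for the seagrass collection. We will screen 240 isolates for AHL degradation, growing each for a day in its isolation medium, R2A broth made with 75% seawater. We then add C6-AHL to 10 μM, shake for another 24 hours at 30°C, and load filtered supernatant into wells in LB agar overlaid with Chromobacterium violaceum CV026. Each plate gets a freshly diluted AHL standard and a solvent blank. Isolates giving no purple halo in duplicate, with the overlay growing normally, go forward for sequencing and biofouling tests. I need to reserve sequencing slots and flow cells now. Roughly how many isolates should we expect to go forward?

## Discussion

The number going forward depends on everything that can abolish a halo, so I would look beyond the frequency of degrading enzymes. Killing of CV026 is covered by your requirement for normal overlay growth, and a failed reporter would show up in the fresh standard. Some isolates could secrete compounds that block the response, but probably only a minority. Salt carried into the wells should largely diffuse into the LB agar.

That leaves the question of whether C6-AHL survives the incubation without any enzyme. Its lactone ring opens under alkaline conditions, and CV026 does not respond to the opened form. R2A has little buffering capacity, seawater is mildly alkaline, and bacteria consuming peptides and pyruvate tend to raise the pH, while shaking removes carbon dioxide. Many cultures could therefore be around pH 8 or higher when you add the signal. At 30°C, I would expect a half-life of hours there, so a full day could take 10 μM below what gives a visible halo.

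Would your controls reveal this? The fresh standard never experiences that incubation, the solvent blank is colourless anyway, and duplicates would agree because they reach the same pH. Isolates retaining a halo might mainly be those that grow poorly or acidify the broth.

As written, I would expect most of the collection to go forward, very roughly 200 and possibly all 240, largely through chemical hydrolysis. I am fairly confident of the inflation, though much less sure of the count without knowing the culture pH.

I would hold the booking and run the screen buffered near pH 6.7 with MOPS, checking that the pH holds and that AHL survives in sterile medium incubated alongside. Reserve sequencing for the hits from that version, which I would expect to number in the tens.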